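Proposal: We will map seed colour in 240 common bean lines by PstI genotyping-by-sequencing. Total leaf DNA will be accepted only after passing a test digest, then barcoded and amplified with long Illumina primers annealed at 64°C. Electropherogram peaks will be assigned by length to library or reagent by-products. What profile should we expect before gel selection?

Review: The customary worry with leaf extracts is that contaminants will block the enzyme, but your test digest covers that. I am more concerned about assigning peaks by length. When different molecules have the same value of the only property measured, the instrument cannot separate them, and the analyst chooses from whatever categories were allowed. Mass spectrometrists meet this in natural organic matter, where ions containing chlorine or phosphorus can be booked as sulfur compounds of nearly equal mass because the software never considers them.

Your categories similarly omit short products copied from the plant itself. These need no ligated adapters, so they can be as small as primer dimer. You would overstate reagent trouble and overlook a template that is diverting amplification from your markers.

With this species and design, be prepared for a dominant peak near 90 bp beside the broad library, and call it a probable mitochondrial amplicon. Partial primer annealing is the likely route, although that is inferred. To suppress it, please treat frozen, ground leaf with buffer containing 0.5% Triton X-100, collect nuclei at 200 g for 10 minutes, and discard the supernatant before extraction. Use about 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C. Confirm that the peak has receded before cutting out 200 to 500 bp.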